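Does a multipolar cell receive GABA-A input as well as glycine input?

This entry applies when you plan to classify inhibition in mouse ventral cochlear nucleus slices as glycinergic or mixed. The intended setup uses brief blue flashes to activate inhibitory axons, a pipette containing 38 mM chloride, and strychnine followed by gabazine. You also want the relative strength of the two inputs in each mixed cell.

A flat trace in strychnine at one voltage is not enough to call a cell purely glycinergic. Under these conditions, the GABA-A reversal can fall 10–15 mV below the glycine reversal and up to roughly 30 mV below calculated ECl. That can put it near an ordinary holding potential, where open channels pass almost no current. Between the reversals, inward glycine current can also conceal outward GABA-A current.

Laboratories disagree about the separation, so test about five of your own multipolar cells.

1. Patch with caesium internal plus 3 mM QX-314.
2. Deliver flashes 10 seconds apart while covering −107 to +13 mV in randomly ordered 10 mV steps, four times over.
3. Apply 2 µM strychnine and repeat to obtain the GABA-A responses. Finish by adding 10 µM gabazine to verify full block.
4. Measure mean baseline-subtracted current 4–20 ms after flash onset. Adjust each voltage for the junction potential and the drop across uncompensated series resistance.
5. Calculate glycine current as control minus strychnine, which requires a stable cell and linear summation.
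6. Plot both currents against voltage. Note where each crosses zero, and take its slope at −60 mV as its conductance.
7. Estimate drift from equally long recordings without the antagonists.

If the crossings differ by more than drift and error, single-voltage ratios are distorted, although this does not reveal the reason. If either curve is poorly resolved, do not count that as agreement. The slope approach has not been validated against single-voltage ratios in these cells, and it leaves any dendritic clamp error in place.

When the crossings clearly agree, work at one voltage well away from them. When a rough ratio will do, hold far from both measured values, for example at +42 mV. In all other cases, spend the nine minutes or so per condition and judge each cell by its two slopes.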